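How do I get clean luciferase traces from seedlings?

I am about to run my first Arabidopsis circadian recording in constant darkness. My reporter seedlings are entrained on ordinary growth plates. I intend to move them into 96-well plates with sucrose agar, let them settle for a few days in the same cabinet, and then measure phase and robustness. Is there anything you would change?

Rhythms in darkness can get weaker with every light/dark cycle that seedlings first spend in wells. Traces damp more, more fits fail, and peaks initially slip about an hour per cycle.

So skip the settling. Transfer late in the light period and begin recording that dusk, identically for every group. Report your failure percentage and include each failure as 1 in the mean relative amplitude error, because excluding them exaggerates robustness.

This rests largely on one laboratory's reporter assay. You can check yours using same-age seedlings after zero to three cycles in wells.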